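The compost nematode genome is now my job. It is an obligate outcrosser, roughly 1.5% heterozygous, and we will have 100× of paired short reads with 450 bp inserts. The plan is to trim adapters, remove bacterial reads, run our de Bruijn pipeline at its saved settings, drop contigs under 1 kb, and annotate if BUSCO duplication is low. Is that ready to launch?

I notice that two parental versions must be reduced to one, and that I only inspect the product after tidying it. When such a merger fails, the versions probably survive as separate scraps, and tidying removes the evidence.

My length filter would discard most of those scraps. BUSCO might score the remaining broken copies as fragmented or missing, so duplication could stay low. I could approve a failed assembly as a slightly small, clean genome.

It is not ready, then. A shattered assembly can carry about 50% extra length and still lack real sequence, and the setting that shatters it can lie next to one that works. I cannot assume our saved values suit this worm.

I will first estimate haploid size and heterozygosity from the read k-mers, then run the saved settings and their neighbours, recording totals at both 200 bp and 1 kb. For each run I will map the reads back, remove duplicates and call SNPs. Surplus length with depressed depth and SNP density will flag expansion, and regions high in both will flag possible collapse. Only a contiguous run that fits the k-mer figures goes on to annotation.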